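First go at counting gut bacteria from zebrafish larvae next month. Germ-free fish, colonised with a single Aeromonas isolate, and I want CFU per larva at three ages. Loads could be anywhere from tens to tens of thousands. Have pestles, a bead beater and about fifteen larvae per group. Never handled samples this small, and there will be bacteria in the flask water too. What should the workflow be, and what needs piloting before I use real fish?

I'd homogenise whole, rinsed larvae individually. Dissect guts only if you must exclude skin bacteria, since dissection takes practice.

Euthanise by your approved method, rinse three times in sterile embryo medium, and transfer each larva into a final 200 µl of sterile PBS. Bead beat with 0.5 mm zirconia beads, starting with two 20-second bursts and cooling between them. Pestles work too, and are better if beating reduces viability.

Spread 100 µl neat on TSA, giving a detection limit of 2 CFU per larva. From the remainder, make tenfold and hundredfold dilutions and spread 100 µl of each. Incubate at 28 °C and count at 16 to 24 hours, before colonies merge. Also plate flask water, the final rinse and germ-free larvae.

Pilot with roughly 50 and 10,000 cultured cells per tube, comparing counts before and after beating, exposure to your euthanasia treatment, and your longest bench wait. Then use a few spare larvae to check that tissue breaks up fully. Dip some germ-free ones briefly in Aeromonas after euthanasia and rinse them to measure external carryover.

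Spread each group's fifteen larvae over at least three flasks, because flask mates aren't independent. Keep feeding consistent, and decide whether you are fixing inoculation age or time since inoculation. Plot log CFU per larva, showing blanks as below detection rather than dropping them.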